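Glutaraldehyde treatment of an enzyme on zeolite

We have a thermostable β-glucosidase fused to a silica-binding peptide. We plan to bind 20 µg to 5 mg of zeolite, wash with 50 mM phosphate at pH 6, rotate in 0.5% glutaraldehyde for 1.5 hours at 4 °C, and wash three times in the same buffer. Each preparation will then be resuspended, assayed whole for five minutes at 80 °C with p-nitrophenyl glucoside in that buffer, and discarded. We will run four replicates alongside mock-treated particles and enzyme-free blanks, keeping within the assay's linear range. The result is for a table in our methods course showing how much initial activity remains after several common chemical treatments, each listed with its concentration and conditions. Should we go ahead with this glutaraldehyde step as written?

Glutaraldehyde reacts mainly with lysine side chains, and at 0.5%, about 50 mM, it will be in large excess over your 20 µg of enzyme. It may modify residues near the active site, link neighbouring molecules or stiffen the protein, so some activity could be lost even in the cold at pH 6. For your table, though, that loss is the result. You have no need to find a gentler dose when the entry states the concentration and conditions.

Glutaraldehyde is often used to anchor enzymes to supports carrying amino groups, which bare zeolite lacks. That would matter if you were claiming covalent attachment, but your peptide does the binding. Any crosslinking will be mostly within and between protein molecules, and it still counts as the treatment you are reporting.

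Leaching at 80 °C could mislead if you recovered the particles and reused them, because crosslinked enzyme might stay on better than the control. Here you assay the whole suspension once, so enzyme released during those five minutes still contributes. Losses during the earlier washes could differ somewhat, but I would expect them to be small with a binding peptide, a low loading and an initial wash that has already removed loose protein.

The absence of a quench doesn't worry me much either. Three washes should remove most free aldehyde, phosphate has no amines to compete in the reaction, and the preparations are not being kept for a stability study. Adding glycine or borohydride would introduce a second chemical treatment into the number. Heat inactivation should also be minor for a thermostable enzyme in a short assay that stays linear.

Finally, zeolite can scatter light or take up some nitrophenol. Your enzyme-free blanks cover the background and spontaneous substrate hydrolysis, while proportional product loss should largely cancel against mock-treated particles containing the same amount of solid.

I can't predict the percentage you will get, but I am confident that this design measures what the table needs. Go ahead as written, and report the activity as a percentage of the mock-treated preparation.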